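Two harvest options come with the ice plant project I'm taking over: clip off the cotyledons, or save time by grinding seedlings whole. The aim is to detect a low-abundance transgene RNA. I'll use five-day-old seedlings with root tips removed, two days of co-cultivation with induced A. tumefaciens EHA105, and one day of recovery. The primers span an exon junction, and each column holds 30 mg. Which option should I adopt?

Plasmid DNA posing as transcript would worry most people, but junction-spanning primers address that. Grinding everything appeals to me because it keeps the wounded end in the tube, and I notice that this presumes the treated part has something to contribute. If a response is confined to some other part, extra material simply takes up room in a sample of fixed size.

In young ice plant, EHA105 expression shows up chiefly in cotyledons, occasionally in hypocotyls, and not at all in roots as judged by GUS staining. The root cut helps nonetheless, perhaps by releasing compounds that stimulate the bacteria. Whole seedlings would thus probably dilute an already scarce RNA, and I might record it as absent.

I'll do the clipping. Five-day-old plants transform nearly as well as three-day-old ones, but I mustn't slip to seven, when few respond and the staining is in hypocotyls. I'll weigh spare cotyledon pairs and pool enough for about 25 mg, then cut, blot and freeze them as soon as recovery ends. To confirm that I'm collecting the right organ, I'll stain whole seedlings from a parallel intron-GUS infection.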